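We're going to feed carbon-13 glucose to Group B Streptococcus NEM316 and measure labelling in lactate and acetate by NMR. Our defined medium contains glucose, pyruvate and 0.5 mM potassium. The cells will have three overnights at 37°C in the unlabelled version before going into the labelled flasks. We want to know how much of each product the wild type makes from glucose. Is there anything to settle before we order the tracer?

Settle the genotype of the cells that will receive it. Three overnights in that medium enrich NEM316 for mutants of FabT, the repressor of fatty acid synthesis. Your spectra would pool products from all the cells present without revealing a mixture.

Rehearse with unlabelled glucose, running triplicate lines in defined medium and in Todd Hewitt. Amplify and Sanger-sequence *fabT* from the stock and from each whole culture after overnights one and three. Look for superimposed peaks, or sequence that turns double after a frameshift.

If all lines read wild type, your preculture is reasonable. Variants in the stock or Todd Hewitt call for a fresh start from a verified colony.

If variants turn up in defined medium alone, try shortening exposure first, bearing in mind that this preparation has yet to be validated. Dilute a Todd Hewitt overnight into fresh broth, harvest at OD600 0.4 and reserve some cells. Wash twice in glucose-free defined medium and start the labelled flasks at 0.05. At harvest, send each supernatant for NMR and sequence *fabT* from its pellet alongside the reserved cells.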